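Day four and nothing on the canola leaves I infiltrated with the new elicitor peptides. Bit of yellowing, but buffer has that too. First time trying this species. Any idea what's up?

My best bet is that the peptides don't cause visible necrosis in this canola at that dose. Many elicitors trigger defence without killing tissue, and yellowing shared with the buffer is probably infiltration stress. Keep scoring until day seven, but consider these causes, likeliest first:

1. The response is invisible. Test 1 µM peptide in a leaf disc ROS assay alongside 100 nM flg22, after floating the discs overnight in water. This is your quickest check, and a burst gives you a usable readout.

2. The cultivar lacks the receptor. Suspect this if only flg22 gives a burst, and try five or six unrelated cultivars.

3. Too little peptide gets in or persists. Canola is waxy and awkward to infiltrate, so use cotyledons or young expanded leaves on well-watered plants, nick the underside, and check that the patch floods. Try 1, 10 and 50 µM with matching solvent controls.

4. The peptides are inactive or poorly dissolved. Check for cloudiness and test the same stocks on a species that responds to the parent protein, if you have one.

Next time, include a known necrosis inducer, such as a cytotoxic NLP protein, since flg22 normally leaves no lesion. Diluting in plain water may reduce the yellowing. If the peptides stay negative, try the full-length protein, as activity may depend on folding. If that kills, test the segments as purified His-MBP fusions at about 1 µM, beside MBP alone, before calling them inactive. Some sequences kill on a carrier but not as free peptides, though that may not hold in canola.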